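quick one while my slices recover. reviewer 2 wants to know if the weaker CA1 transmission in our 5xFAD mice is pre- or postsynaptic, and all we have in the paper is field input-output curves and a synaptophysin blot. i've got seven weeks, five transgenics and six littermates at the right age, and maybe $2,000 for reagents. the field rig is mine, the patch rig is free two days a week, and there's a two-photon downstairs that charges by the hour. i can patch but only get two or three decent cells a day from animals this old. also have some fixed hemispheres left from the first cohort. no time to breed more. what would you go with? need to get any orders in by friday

I'd make field recordings the core, patch from the same mice, and stain the fixed tissue in between. Skip the two-photon, which could swallow your budget in troubleshooting.

Use week one to practice on spare mice, then record one animal on each patch day, blinded and with genotypes interleaved. Eleven mice take five and a half weeks, so write as you go. On the field rig, collect paired-pulse ratios at 25, 50, 100 and 200 ms and a 40-pulse train at 20 Hz in 50 µM D-AP5, from two or three slices per mouse. Patch first, while the tissue is healthiest, or get someone to run the fields alongside.

Spend your cells on miniature EPSCs in 1 µM TTX and 100 µM picrotoxin, which should give 10 to 18 per genotype. Splitting them with AMPA/NMDA ratios would leave both datasets thin. If patching disappoints, compare AMPA and NMDA field responses in low magnesium, isolating the latter with 10 µM NBQX.

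More facilitation and slower depression would point to lower release probability, while smaller minis would point to a postsynaptic change. Fewer minis with normal amplitude and facilitation would suggest fewer functional synapses, which is quite plausible in 5xFAD and a legitimate answer for the reviewer. Check that by counting apposed VGLUT1 and Homer1 puncta in stratum radiatum by confocal, both near and away from plaques. Analyze by animal, and word null results cautiously, since five versus six only detects large effects. Amyloid might also distort the paired-pulse ratio by desensitizing AMPA receptors, though the evidence is mixed. If the ratio is unchanged, check it against your trains and minis, and tell the reviewer that it doesn't exclude altered release.

By Friday, order those four drugs, both primaries and any missing secondaries, which should roughly fit your budget. Check today whether TTX needs paperwork.

Meanwhile, replot your existing curves as slope against fiber volley. If the genotype difference disappears, the deficit may lie in axon recruitment, and you'll want to know that before using a mouse.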